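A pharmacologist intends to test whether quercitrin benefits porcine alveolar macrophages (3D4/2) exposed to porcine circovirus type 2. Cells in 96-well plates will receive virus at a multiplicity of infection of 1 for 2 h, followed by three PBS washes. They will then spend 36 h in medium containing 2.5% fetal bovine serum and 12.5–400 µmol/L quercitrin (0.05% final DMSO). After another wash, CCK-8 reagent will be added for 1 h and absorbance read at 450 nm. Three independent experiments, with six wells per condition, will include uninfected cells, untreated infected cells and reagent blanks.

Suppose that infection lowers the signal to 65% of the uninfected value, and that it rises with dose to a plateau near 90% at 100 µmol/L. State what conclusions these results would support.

CCK-8 measures tetrazolium reduction, which reflects both the number of attached cells and their metabolic activity. The solvent could in principle affect either, but 0.05% DMSO is roughly a tenth of the level at which most cell lines begin to suffer. It is also constant across doses, so it cannot explain a signal that rises with quercitrin concentration. Matching DMSO in the controls is sensible, but a solvent effect approaching 25 percentage points is implausible.

Quercitrin itself is a reducing flavonoid with some yellow colour, so it could generate signal without cells. However, the medium is removed and the wells are washed before the reagent is added. Assuming roughly 1% carryover, the 100 µmol/L dose would leave about 1 µmol/L, too little to supply that much formazan. Carryover should also keep increasing up to 400 µmol/L, which fits poorly with a plateau.

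The washes can dislodge damaged cells, and so could enlarge the apparent effect of infection. Provided all wells are washed alike, however, better retention with treatment reflects a difference in the cells themselves. The three initial washes precede dosing and cannot create the trend.

The results would support the conclusion that quercitrin dose-dependently improves the viability of virus-exposed 3D4/2 cultures, as measured by metabolic activity. It recovers about 70% of the lost signal, or 25 of 35 points, with no further benefit above 100 µmol/L. They would not identify the mechanism. Quercitrin-treated uninfected cells would distinguish infection-specific protection from general stimulation, and a claim of antiviral activity would require measuring viral DNA or titre.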